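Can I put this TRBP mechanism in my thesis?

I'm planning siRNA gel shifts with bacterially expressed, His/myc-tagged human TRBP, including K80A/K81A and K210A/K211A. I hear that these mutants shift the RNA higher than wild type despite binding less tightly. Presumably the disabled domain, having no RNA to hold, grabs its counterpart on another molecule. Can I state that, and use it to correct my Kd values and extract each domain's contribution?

You can offer it as a possible explanation, but you can't state it as fact or base a correction on it.

The behavior itself is solid. Either mutation replaces wild type's two binding steps with one, at an apparent Kd some 50 to 100 times that of the first wild-type step. The band is slow because the complex contains extra protein, and the complex gets larger as you add more.

What holds it together is unresolved. Unoccupied domains may associate, as you suggest, or the substitutions may make the protein aggregate with or without RNA. Whether assembly alters the apparent Kd, and by how much, is also open, so you have no correction factor to apply.

Here is what to do.

1. Titrate up to 1,300 nM protein against 0.5 nM labeled siRNA, with wild type and mutants on the same native gel. At the top concentration, even wild type appears to carry two proteins per duplex, so don't use it as a 1:1 marker.
2. Put most of your effort into sizing. Run every variant on Superdex 200 at 330, 650 and 1,300 nM with 300 nM siRNA in 150 mM NaCl. Look for mutant peaks that keep advancing while wild type's is stationary between 650 and 1,300 nM. The higher RNA concentration may favor species other than those on your gel.
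3. Add RNA-only and protein-only runs. If a mutant is already too large without RNA, first try a fresh purification or a different substitution. If it enlarges only with RNA, that still doesn't identify the surfaces in contact.
4. Reserve ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] for steps of equal stoichiometry.

In the thesis, pair each apparent Kd with the complex size and put both explanations in the discussion. For each domain's own binding, make isolated domains, verified as monomers, your next experiment.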